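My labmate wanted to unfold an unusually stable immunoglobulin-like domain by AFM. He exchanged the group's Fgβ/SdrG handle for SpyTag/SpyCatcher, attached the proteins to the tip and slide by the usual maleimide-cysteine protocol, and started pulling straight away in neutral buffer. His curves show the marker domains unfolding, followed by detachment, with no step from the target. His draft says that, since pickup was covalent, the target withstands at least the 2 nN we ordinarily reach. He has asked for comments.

Read the actual detachment forces from the single-tether curves with a complete marker pattern, and limit the stability claim to those values. They may lie well under 2 nN.

The draft borrows a force range that probably depended on reusing anchors. When Fgβ/SdrG separates, the maleimide-thiol linkages survive for another cycle, and repeated tension promotes the ring hydrolysis that reinforces them. His covalent tethers had no such history. Each was loaded to destruction while its succinimide rings were likely still closed, so the stronger handle may have delivered a gentler test.

He should report the median and an upper percentile, because the largest value grows with the number of curves. Any comparison with older data also needs matched loading rates, calculated as retraction speed times the slope of force against piezo displacement just before rupture.

To push the target harder, he should restore the reversible handle. He could also try mild alkaline hydrolysis of both anchors alongside an untreated control, checking for protein damage. That remedy is unvalidated, but a gain would support the proposed mechanism.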